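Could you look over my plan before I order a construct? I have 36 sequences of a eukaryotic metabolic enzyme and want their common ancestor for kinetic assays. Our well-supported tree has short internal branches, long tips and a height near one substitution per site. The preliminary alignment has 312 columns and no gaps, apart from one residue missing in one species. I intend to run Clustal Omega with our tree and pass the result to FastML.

Go ahead with Clustal Omega and your tree, because your nearly gapless alignment leaves the aligner very little to get wrong.

Supplying a trusted guide tree can damage root estimates from Clustal Omega or PAGAN when deep divergence and star-like branching come together with frequent insertions and deletions, approaching one per twenty substitutions. For such a family I would prefer MAFFT L-INS-i. Yours has the depth and the tree shape, but a single missing residue shows that indels have been rare. Aligners usually give much the same answer in that case, so changing programs should gain you little.

Pass the whole alignment to FastML without trimming, together with the same tree. Choose marginal reconstruction and likelihood-based inference of indels, then take the sequence at the root. You should expect it to be 312 residues long, like almost all of its descendants.

Before ordering, read the posterior probabilities as you normally would. At this depth some amino acids will be uncertain even with a perfect alignment, and plausible alternatives near the active site are worth assaying.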